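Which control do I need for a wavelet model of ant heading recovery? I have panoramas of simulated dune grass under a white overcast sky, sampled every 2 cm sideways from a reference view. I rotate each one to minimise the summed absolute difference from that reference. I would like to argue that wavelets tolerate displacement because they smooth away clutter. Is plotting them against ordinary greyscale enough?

No, because wavelet details also erase your white sky, and that alone could explain a gain. Mask the sky, set it to zero in reference and test images, and keep the remaining grey values. Verify that pale sand is spared and the skyline loses contrast. Plot this third curve, and claim an advantage only where wavelets beat it. At 1°/px they may well lose. Try 0.5°/px too, since their benefit appears to come from fine detail in distant, stable vegetation. Smoothing destroys that detail, so your proposed explanation is probably backwards.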